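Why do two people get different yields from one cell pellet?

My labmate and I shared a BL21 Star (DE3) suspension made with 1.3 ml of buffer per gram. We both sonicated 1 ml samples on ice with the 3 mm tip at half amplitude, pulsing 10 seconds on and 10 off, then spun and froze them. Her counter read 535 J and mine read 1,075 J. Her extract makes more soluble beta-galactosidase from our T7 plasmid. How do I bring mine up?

Best answer: An expression yield reflects both how much machinery lysis releases and how well that machinery works afterward. With your settings, the balance is best around 540 J/ml, almost exactly her dose. Yours was double, where activity falls. Copying her finishing steps therefore falls short, because direct freezing suits this strain at optimal energy, while overtreated lysate benefits from an incubation called run-off.

Your best option is to stop at her energy next time. Whenever you do reach about 1,070 J/ml, add DTT to 3 mM and clarify at 12,000 × g for 10 minutes at 4°C. Then leave the supernatant at 37°C for 60 minutes, centrifuge it the same way, and flash-freeze what remains above the pellet.

This may only narrow the gap, and there is little evidence on how much recovery to expect. To find out, each of you should split a fresh lysate between the two treatments. Compare soluble enzyme from triplicate reactions after 20 hours at 30°C. Your extract should gain more from run-off than hers.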